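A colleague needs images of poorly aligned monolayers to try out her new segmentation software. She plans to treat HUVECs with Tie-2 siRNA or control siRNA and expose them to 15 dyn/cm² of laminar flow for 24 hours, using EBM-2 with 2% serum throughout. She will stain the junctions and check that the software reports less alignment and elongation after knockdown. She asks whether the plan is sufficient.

The detail that matters is that her target is Tie-2. Silencing it suppresses HUVEC alignment and elongation in both EBM-2 and M199, and her shear and duration are ones at which this holds.

A reviewer might think of requesting a second medium because of VEGFR2, whose knockdown impairs these responses in M199 while leaving them intact in EBM-2. That comparison is needed for an untested target, or before declaring a protein unnecessary. She is reproducing a known defect in a medium that shows it. Adding M199 would double her slides without changing the answer, and a few Tie-2-depleted cells detach in low-serum M199, which would not help her images.

The ordinary checks are enough. She should take both groups from the same donor, confirm that Tie-2 is depleted, and make sure that the monolayers are continuous. Ellipses fitted to VE-cadherin outlines, for over 500 cells from five or more fields in each channel, will give a workable sample.

She should go ahead in EBM-2 alone.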